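A PCR product from Arctic seawater can look like one more species of the diatom Pseudo-nitzschia. The primers are supposedly confined to that genus, and the size is plausible. Yet it belongs to a cold-water diatom of another genus, and counting it inflates the species tally.

The dye QUMA-1 misleads similarly. It picks out four-stranded RNA in human cells, but in fixed malaria parasites much of its glow comes from DNA, probably at chromosome ends. In each case, selectivity earned among one set of bystanders fails among another.

Worked case.

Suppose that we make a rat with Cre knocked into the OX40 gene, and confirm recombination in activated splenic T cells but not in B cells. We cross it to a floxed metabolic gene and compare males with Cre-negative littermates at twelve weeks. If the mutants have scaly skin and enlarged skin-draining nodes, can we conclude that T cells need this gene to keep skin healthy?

We cannot yet. The driver would be validated in spleen and trusted in skin, just as the primers and dye were trusted in new surroundings. Unexamined skin cells are the potential stray diatom or DNA, and their defects would be blamed on T cells. Even the swollen nodes could be a response to damaged skin.

In mice, the OX40-Cre knock-in recombines extensively in normal epidermis and hair follicles, so floxed animals must be treated as knockouts in both keratinocytes and T cells. Whether this reflects natural expression or the insertion is unknown, so the rat needs its own test. Section skin from healthy Cre-reporter rats and measure deletion in sorted keratinocytes. If they recombine, discounting a stray signal won't help, because the animal itself has changed. Transplant mutant and control marrow into irradiated Cre-negative hosts, confirm reconstitution, and ask whether the disease travels with the marrow.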